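Past a certain point, doing more of a useful thing spoils the product. That links both methods I've been reading. In one, beads collect transfer RNA for digestion in a tiny volume. Beads beyond those needed to bind the capture probe look like insurance, but can cut the signal sharply, possibly by impeding the digestion.

In the other, nuclei are isolated from frozen shrimp digestive gland. Thawing in buffer is enough to release them, and the customary detergent can leave them unusable, probably because nothing now shields them from it.

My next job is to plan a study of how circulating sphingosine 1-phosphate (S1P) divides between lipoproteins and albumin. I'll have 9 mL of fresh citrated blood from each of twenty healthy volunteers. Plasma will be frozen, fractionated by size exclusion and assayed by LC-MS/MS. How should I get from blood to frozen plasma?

Centrifugation is where I'd instinctively add a safety margin, and margins can carry costs after their benefit ends. Removing S1P-rich platelets is my equivalent of capture or release. Needlessly packing the red cells is my excess, and it possibly frees some of their S1P, which I'd then count as circulating on carriers. Unlike the detergent, though, my step can't be omitted. As with the beads, I need just enough.

Citrate plasma S1P can climb slightly again after 2000 g or more for 20 minutes, so I'll spin immediately at 1500 g for 10 minutes. I'll count platelets and, if many survive, re-spin the separated plasma at 15,000 g for 10 minutes before freezing. Because labs get inconsistent results, I'll also try both blood spins on a few divided donations. I won't expect the moderate one to read lower until the counts confirm clearance.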